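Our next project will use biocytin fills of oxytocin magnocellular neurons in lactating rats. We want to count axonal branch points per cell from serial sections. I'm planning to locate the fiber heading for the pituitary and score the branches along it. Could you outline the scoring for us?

A quick count along one fiber would omit any axon-like tree that starts elsewhere. Such trees occur in male rat vasopressin cells but aren't established for yours, so look for them.

Trace everything leaving the soma and proximal dendrites to its end. Besides pituitary-directed axons, flag separate processes with long, untapering courses, extensive pearl-like branching, or vesicular glutamate transporter 2 staining as "axon-like." Keep collaterals and ambiguous short beaded processes in their own classes. Report continuously traced origins and branch points for each class, giving totals both including and excluding the ambiguous ones.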